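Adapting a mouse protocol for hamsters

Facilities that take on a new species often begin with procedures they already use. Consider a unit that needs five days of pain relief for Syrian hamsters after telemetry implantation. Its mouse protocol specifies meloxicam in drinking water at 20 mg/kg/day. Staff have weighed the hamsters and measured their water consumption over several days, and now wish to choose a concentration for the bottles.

The customary conversion, dose × body weight ÷ daily water intake, ignores both when an animal drinks and how quickly it clears the drug. Here the original protocol is itself unsound. Mice drink largely at night and lose half their circulating meloxicam in about 2.3 hours, so daytime concentrations sink below the estimated therapeutic range. Five days at 20 mg/kg/day can nevertheless injure the gut and cause serious illness, particularly in females. The mice need a different drug or route.

These figures cannot be assumed for hamsters. Obtain the half-life in that species, measure the longest interval of low drinking, and calculate the fraction remaining as 0.5^(interval ÷ half-life). If the interval spans several half-lives, select another treatment with the veterinarian. Cover the operation and early recovery separately.

Where data are lacking, measure plasma in both sexes as each light and dark phase ends, on early and late treatment days, and examine gastric and small-intestinal histology. Assess pain directly as well, because the therapeutic range is borrowed from dogs and cats.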